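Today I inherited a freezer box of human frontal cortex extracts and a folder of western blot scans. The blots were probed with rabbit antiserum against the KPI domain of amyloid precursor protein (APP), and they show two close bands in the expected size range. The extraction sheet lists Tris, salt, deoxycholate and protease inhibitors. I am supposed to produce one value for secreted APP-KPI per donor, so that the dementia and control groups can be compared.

My first instinct is to draw one rectangle over 100–130 kDa and export the totals. But that assumes both bands are secreted APP. Anti-KPI can show a band around 100 kDa that neither sAPPα nor sAPPβ antibodies detect, possibly immature APP or APLP2. Its share is not established, so I cannot apply a standard correction.

I will pool some spare extract, run a 7.5% gel and image anti-KPI together with mouse cleavage-specific anti-sAPPα, putting anti-sAPPβ on neighbouring lanes. I want the KPI band that coincides with the upper sAPPα band, as the lower sAPPα band is from KPI-free APP695. Then I can return to the scans with a narrow, fixed box that stops at the dip between the bands. I will log the lower band separately and settle a rule for merged lanes while still blinded.

The deoxycholate matters too, because it brings full-length APP into the extract. My normalised values will therefore be pooled APP-KPI. For secreted forms, I must measure each cleavage-specific antibody's upper band.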